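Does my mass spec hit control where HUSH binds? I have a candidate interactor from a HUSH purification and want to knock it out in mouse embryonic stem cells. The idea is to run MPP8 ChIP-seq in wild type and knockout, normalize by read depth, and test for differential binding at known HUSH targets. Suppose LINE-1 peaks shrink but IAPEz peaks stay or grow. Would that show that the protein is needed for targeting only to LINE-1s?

No, because you could get that pattern while HUSH leaves both families. Knocking out WDR82 in mouse embryonic stem cells lowers the defining subunit TASOR at HUSH-bound LINE-1 and IAPEz elements, yet depth-normalized MPP8 drops at the former and rises at the latter. MPP8 is shared, and its pulldown doesn't distinguish between complexes. Filtering for known targets won't help, as those IAPEz copies qualify.

Put a tag on endogenous TASOR, whose antibodies are problematic, and sequence it alongside MPP8 in both genotypes. Take sites with both proteins in wild type as your targets. Then test the TASOR change separately for LINE-1s and LTR elements.

Your interactor may or may not act like WDR82. You can find out with TASOR and MPP8 ChIP-qPCR from one chromatin preparation per genotype, using locus-specific primers at a few HUSH-bound LTRs. If TASOR's percent input falls in the knockout while MPP8's holds or rises, MPP8 is giving the wrong answer.

MPP8 data alone leave HUSH unresolved at LTRs and TRIM28-bound sites. Claim LINE-1 specificity only if TASOR leaves LINE-1s and stays on the LTRs.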